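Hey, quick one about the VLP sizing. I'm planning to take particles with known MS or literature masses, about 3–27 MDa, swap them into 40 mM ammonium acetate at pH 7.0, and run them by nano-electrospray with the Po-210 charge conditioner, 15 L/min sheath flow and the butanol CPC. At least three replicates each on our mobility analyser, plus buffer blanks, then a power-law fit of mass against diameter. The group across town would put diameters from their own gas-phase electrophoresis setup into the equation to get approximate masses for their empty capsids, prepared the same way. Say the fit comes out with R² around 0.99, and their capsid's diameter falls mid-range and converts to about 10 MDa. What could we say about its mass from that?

You could say it's in the region of 10 MDa, but you couldn't give it your calibration's error bar until the two instruments have been compared. For now it could plausibly be off by a few MDa.

Your R² describes how well the standards follow a curve on your analyser. It can't reveal whether theirs reads the same particle as larger or smaller, and differences in actual sheath flow, voltage calibration, geometry or scan delay through the tubing can all do that. Mass goes roughly as diameter cubed, so a 5% diameter offset becomes about 15% in mass, and a 10% offset becomes about 30%. Matching the preparation and landing mid-range both help, but neither removes an instrument offset, and replicates would just reproduce it.

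Send them two or three of your standards that bracket their capsid, or run their capsid on your setup. If the diameters agree within a percent or two, they can quote about 10 MDa with your fit's prediction interval. Otherwise, correct their diameters against the shared standards before converting.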